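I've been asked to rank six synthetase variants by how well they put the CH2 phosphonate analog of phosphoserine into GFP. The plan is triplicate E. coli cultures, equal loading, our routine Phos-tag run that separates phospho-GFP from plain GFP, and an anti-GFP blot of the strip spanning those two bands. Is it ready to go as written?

The replication is fine. But both the timing and the window were chosen for the natural modification, and I'm counting a replacement. Whenever a method is inherited like that, it carries an untested assumption that the newcomer will turn up in the same place and in the same shape. If it doesn't, replicates just repeat the loss.

For me, the newcomer is analog-GFP. If it falls outside the strip or spreads into the background, good variants will score as poor ones, and I could end up ranking noise.

From its higher second pKa I'd have guessed weaker binding and a position safely inside the strip. Yet it can run far above both phosphoserine and serine GFP, and it turns diffuse on long runs. I can't derive that, since the mechanism isn't known, and the evidence is too narrow to give me the spacing for our site.

So the plan isn't ready. I'll first run serine, phosphoserine and analog standards on an 8% gel at 25 mA for about 100–120 minutes, and fix the shortest time that leaves the analog tight and distinct. The other two can merge, as my ranking doesn't need them apart. I'll transfer the full resolving gel, include a no-analog culture for each variant, and rank by upper / (upper + lower), counting only the high band that matches the standard and depends on analog.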